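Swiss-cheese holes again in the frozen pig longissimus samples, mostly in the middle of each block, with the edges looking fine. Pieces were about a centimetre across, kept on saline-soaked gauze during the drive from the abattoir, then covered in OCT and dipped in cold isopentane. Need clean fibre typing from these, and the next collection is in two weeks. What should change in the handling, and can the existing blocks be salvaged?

Those holes are almost certainly ice crystals from slow freezing, since the centre cools last. Thick pieces insulated by OCT are the main problem, with water from the gauze and insufficiently cold isopentane as likely contributors.

Next time, transport the muscle in a sealed container over ice, without saline. Trim it to about 5 × 5 mm across, blot well, and stand it on cork with a dab of OCT or tragacanth at the base only. Cool the isopentane in liquid nitrogen until white solid forms on the beaker, around −150 to −160°C. Submerge for 20 to 30 seconds, letting the bath recool between samples, then move straight to dry ice and −80°C with chilled forceps. Rehearse on fresh spare muscle and check an H&E beforehand.

The existing blocks may well be usable. Try the good edges first, as myosin heavy chain and laminin staining tolerates moderate holes. Sample the same way across animals and count a few hundred fibres each.

If that isn't enough, let one expendable block just thaw at room temperature, remove the OCT, blot, trim and refreeze as above. This often closes the holes considerably, but muscle frozen before rigor can contract on thawing, so use rescued blocks for type proportions and avoid measuring fibre size from them.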